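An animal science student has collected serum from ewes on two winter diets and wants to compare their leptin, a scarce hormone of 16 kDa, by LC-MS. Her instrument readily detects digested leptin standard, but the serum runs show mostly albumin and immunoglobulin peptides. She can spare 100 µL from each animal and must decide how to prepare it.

1. Why does the familiar choice, buffered urea with 50% acetonitrile, fall short? Salt makes small proteins precipitate earlier, 50% leaves albumin behind, and urea may keep albumin dissolved. Acetonitrile itself provides partial unfolding.

2. What should she do instead? She should mix her serum with 100 µL of pure water and 300 µL of acetonitrile, giving 60%. She then sonicates at 20 °C and centrifuges at 12,000 × g, for 10 minutes each, and dries the supernatant.

3. Is leptin certain to stay dissolved? No, so she should immunoblot both supernatant and pellet.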